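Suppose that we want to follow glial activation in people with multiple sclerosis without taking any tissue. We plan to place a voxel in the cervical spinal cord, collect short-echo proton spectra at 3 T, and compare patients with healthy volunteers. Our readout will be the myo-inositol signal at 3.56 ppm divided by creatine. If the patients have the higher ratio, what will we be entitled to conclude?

Two compounds resonate at 3.56 ppm: glycine gives a singlet there, on top of the myo-inositol multiplet. An area at that position cannot tell you which one changed.

This matters in mouse lumbar grey matter at 9.4 T. Glycine is abundant there, and its fitted value goes up by about 30% at the height of experimental autoimmune encephalomyelitis. That is most likely real glycine, although myo-inositol, which usually cannot be fitted in those animals, may contribute. We cannot assume the same of our patients, because the species, cord level, tissue mix and field all differ.

So we check. Put both compounds in a basis set made for your sequence, and fit both groups with and without glycine. Compare the residuals, count the unreliable estimates in each group, and examine the correlation between the two amplitudes. A smooth residual can hide a fit that is swapping one for the other.

Unless they separate reliably in both groups, call your result glycine plus myo-inositol, and seek independent evidence before calling it gliosis.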